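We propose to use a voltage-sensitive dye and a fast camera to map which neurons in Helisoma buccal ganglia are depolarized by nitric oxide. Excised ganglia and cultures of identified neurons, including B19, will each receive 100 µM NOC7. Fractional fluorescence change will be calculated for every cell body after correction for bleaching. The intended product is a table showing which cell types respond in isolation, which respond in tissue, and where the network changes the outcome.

Each optical response arises as a difference between a cell's voltage after the donor and its voltage beforehand. In a ganglion, that earlier state includes whatever the tissue's own nitric oxide is doing. A value of zero therefore cannot be read directly as insensitivity or synaptic cancellation. For B19 recorded electrically in L-15, native NO synthase activity masks the response to this dose, and blocking it restores approximately 3 mV. Extension to other buccal neurons is unproven, so enzyme inhibition will be our first follow-up, evaluated separately for each cell type.

First, we will establish against an electrode that the dye resolves a slow change of 3 mV. Both preparations will be imaged in L-15 at the same dose, with culture readings near 30 seconds and 3 minutes.

Second, any cell type responding only in culture will be retested in ganglia incubated for 1 to 2 hours with 1 mM L-NAME plus 100 µM 7-nitroindazole. The challenge will remain 100 µM NOC7, whose NO release is independent of the enzyme. Control ganglia will receive vehicle for an identical period.

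Third, we will estimate the inhibitor-minus-vehicle difference in response, treating the ganglion as the unit of replication. This comparison determines the table entry. Cells that recover only with inhibitors will be listed as masked by endogenous synthase activity.

Fourth, pre-donor resting potentials will be measured by electrode in a subset, because fractional fluorescence does not give absolute voltage. Saturation will be adopted provisionally only where the inhibitor arm alone responds and rests more negative by about the response size. Recovery will not be treated as excluding an NO-dependent circuit.

Cadmium and low-calcium conditions will not be used for classification, since they disrupt the imaged neurons' own calcium entry. Cell types that stay silent despite demonstrated enzyme block and donor access will be referred for study of synaptic input and culture-induced changes.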